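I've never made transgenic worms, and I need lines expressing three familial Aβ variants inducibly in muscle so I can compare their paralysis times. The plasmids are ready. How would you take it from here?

I'd have a worm core or company inject them, since learning takes weeks. Assuming your plasmids use the usual myo-3 promoter and long 3′ UTR, induction requires a temperature-sensitive smg-1 host, such as PD8120 from the CGC.

1. Sequence the plasmids, and include wild-type Aβ in the same backbone and a marker-only control.
2. Have 20 to 30 young adults injected per construct, starting around 20 ng/µL with a fluorescent marker and carrier DNA to 100 ng/µL total. Use the same marker throughout. Rollers carrying rol-6 tend to paralyze later than intestinal GFP lines with the same construct, so mixing markers can mimic or hide a variant effect.
3. Keep everything at 16°C, including during shipping. Single out marked F1s and keep at least three independent transmitting lines per construct. If they're sickly, reinject with less plasmid.
4. Freeze the lines promptly.
5. Synchronize by a two-hour egg lay, shift to 25°C at L3, and find the paralysis window in a pilot, starting about 12 hours after upshift. Use CL4176, a roller, as a positive control, but compare timing against your own wild-type Aβ lines. Then score about 50 marked worms per line, blind, every two hours in three runs.
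6. Measure Aβ by blot, because dose differences can mimic variant effects.

These arrays are mosaic but will reveal large differences. For tighter curves, integrate them and outcross four to six times. Single-copy insertion at one site matches dose best, but may express too little to paralyze, so test it with wild-type Aβ first.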